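Faecal transfer is meant to give antibiotic-treated mice a donor's gut community. Total bacterial numbers make a poor test of it, because they recover before that community is established, and even in mice given no transfer.

Counting fluorescent DNA spots is meant to track nuclear division in malaria parasites. In arrested cells it may exaggerate progress, possibly because separated chromosome sets still occupy one nucleus. Each measure can read the same in success and failure.

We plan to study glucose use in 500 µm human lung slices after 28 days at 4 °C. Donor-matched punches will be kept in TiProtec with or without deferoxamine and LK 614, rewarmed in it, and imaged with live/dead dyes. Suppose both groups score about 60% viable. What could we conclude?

The comparison uses a stand-in for the outcome of interest. Groups can tie on a basic requirement while differing greatly on a more exacting one.

| Case | Observed | Required |
|---|---|---|
| Mice | Bacterial load | Donor community |
| Parasites | DNA spots | Divided nuclei |
| Slices | Intact membranes | Active metabolism |

We could conclude only that membranes survive equally. Calling the solutions interchangeable would overrate the one with the two iron chelators. With them, Alamar Blue activity is unchanged at day 14, about twofold lower at day 21 and fivefold lower at day 28. No analogy predicts this, and it rests on few donors, with no proven mechanism. Glucose use may suffer too, but needs its own measurement.

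For this duration, leave both chelators out. Verify the decision within donors after 28 days and three hours of rewarming at 37 °C, comparing Alamar Blue activity and glucose use with fresh values.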